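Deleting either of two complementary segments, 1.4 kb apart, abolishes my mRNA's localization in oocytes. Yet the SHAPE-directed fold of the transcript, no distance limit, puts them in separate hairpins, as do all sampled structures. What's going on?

My best bet is that the segments do pair and the prediction misses it. SHAPE restraints describe the dominant refolded conformation and penalize pairing of reactive bases, so they can hide a transient contact. Even without a distance limit, folding programs predict long-range helices poorly when local alternatives exist. SHAPE reports whether a nucleotide is constrained without identifying its partner, so the hairpins and the duplex can fit equally well. Sampling uses the same energy model and restraints, so its agreement adds little. Most programs also exclude pseudoknots, so a kissing interaction between the hairpins would never appear.

The next possibility is that pairing happens only in the oocyte, with help from proteins, or between two copies of the transcript, as in oskar and bicoid dimerization. Alternatively, the hairpins are real and each binds a localization factor, with the complementarity being coincidental. Matches of seven or eight bases arise readily in an RNA this long.

Compensatory mutagenesis is the most direct test, even if the segments are reactive. Make three or four substitutions in each segment that break the proposed duplex individually but restore it together, preserving the local hairpins where possible. Compare localization of wild type, both singles and the double, ideally with two independent designs. Check RNA levels too, since degradation can look like failed localization. Rescue in the double, even if partial, is strong evidence for pairing. If coinjecting the two singles restores localization, that points to pairing between molecules.

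While cloning, fold the transcript without SHAPE data to see whether the restraints are hiding the duplex, though absence from both folds doesn't rule it out. See whether the complementary bases lie in the predicted loops, since unreactive loops would suggest kissing. Run the segments through RNAduplex or IntaRNA and look for covariation in orthologs. You can also probe your existing deletions, because a reactivity change in one segment when the other is removed supports contact, although no change is expected if the hairpins dominate in vitro.

Failure to rescue is ambiguous, because the sequence itself may also bind a protein. In that case, disrupt and restore each hairpin stem to test the independent element model, and use psoralen crosslinking with proximity ligation in oocytes if you still need physical evidence.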